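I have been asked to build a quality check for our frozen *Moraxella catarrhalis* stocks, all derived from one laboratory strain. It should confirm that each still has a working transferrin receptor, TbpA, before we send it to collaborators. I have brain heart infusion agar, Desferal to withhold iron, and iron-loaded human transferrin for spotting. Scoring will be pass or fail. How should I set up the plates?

I would be certifying one mechanism from an outcome that others might also produce. Wherever a backup can sustain the outcome, the intended mechanism can disappear without changing the score. I remember this from non-replicating HIV particles: when only lightly opened, they make DNA without the molecule that normally stabilises their core, possibly because remaining membrane holds it together. Plentiful product does not prove dependence.

My backup would probably be iron escaping from transferrin and entering through other transporters. The resulting error would be a false pass, and I would ship a defective stock.

So I cannot just take the first concentration that clears the lawn. At 20 µg/ml Desferal, a TbpA-null mutant still makes a full patch on transferrin. I will run that mutant and wild type at 10, 20, 30, 40 and 50 µg/ml, and keep the range where only wild type grows, which I expect to be 30–50. The null goes into every run.

I will test stocks at both ends of that range. High Desferal also stops cells that merely lack the accessory transporter CopB, so I will not call a receptor defective from the top plate alone.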